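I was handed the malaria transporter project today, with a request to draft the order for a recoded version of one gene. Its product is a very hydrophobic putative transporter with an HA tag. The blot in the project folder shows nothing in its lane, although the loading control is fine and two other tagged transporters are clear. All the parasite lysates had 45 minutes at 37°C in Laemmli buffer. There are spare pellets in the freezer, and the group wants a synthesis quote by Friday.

Recoding only makes sense if the protein is really missing, and I don't know that yet. Even 37°C can wipe out the band of a protein this hydrophobic, presumably by aggregating it. The two good transporters tell me only that they tolerate warming. I'll log expression as unconfirmed and hold the order for one more blot.

The old lysate may be past saving, so I need a spare pellet, plus untagged parasites handled alike. I'll wash them and use DNase I first to deal with viscosity, then add an equal volume of room-temperature 2× Laemmli (final 2% SDS, 5% β-mercaptoethanol). Half stays on my bench and half goes to 37°C, both for about 45 minutes. I'll load them equally in adjacent lanes and expose long, remembering that the band could run 20–25% small.

Am I confident it will appear? No, because the evidence for this rescue is slim. But a specific band would remove the reason for the order. If both lanes stay empty, I'll try immunofluorescence, vary extraction and transfer, and check the construct and transcript before recommending synthesis.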